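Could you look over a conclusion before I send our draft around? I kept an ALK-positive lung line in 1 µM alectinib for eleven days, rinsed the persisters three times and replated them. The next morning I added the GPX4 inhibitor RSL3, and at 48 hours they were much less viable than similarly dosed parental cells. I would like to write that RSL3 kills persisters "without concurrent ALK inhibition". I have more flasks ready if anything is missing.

That phrase needs a phospho-ALK measurement. ALK can still be off a day after alectinib is removed, so your RSL3 wells may have behaved as a combination treatment.

First, repeat your rinses and replating, and lyse sister wells at RSL3 addition and at 48 hours. Cover days 0, 1, 3, 7 and 15 overall, since there is too little evidence to predict when activity returns. Divide phospho-ALK by total ALK, then compute (washed persisters − persisters on drug)/(untreated parental − persisters on drug). You want a value close to one. Phospho-ERK and phospho-AKT could mislead you, because EGFR/HER3 can drive both.

Next, at the earliest recovery, give RSL3 with and without alectinib. Run parental, on-drug and just-washed cells alongside, take starting counts, and confirm that alectinib tolerance remains, as it wanes off drug. Killing by RSL3 alone would support your sentence. Losing both tolerance and RSL3 sensitivity would settle nothing.

For now, write "persisters were sensitive to RSL3 added one day after alectinib removal, when ALK may still have been suppressed".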